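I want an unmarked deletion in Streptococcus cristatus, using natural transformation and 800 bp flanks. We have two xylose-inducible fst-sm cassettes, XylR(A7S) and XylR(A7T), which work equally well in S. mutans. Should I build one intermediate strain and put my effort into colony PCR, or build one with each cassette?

Build nothing on that tie, because it comes from a different host. Inducible toxins must spare uninduced cells yet stop induced ones, and variants that both manage this in one species can part company in the next. Pick the wrong one, and your plates could hold almost nothing but unedited cells.

That happens in S. gordonii, where A7T reduces counts about a thousandfold and A7S hardly at all, possibly because their repression differs in tightness. It doesn't tell you which, if either, suits S. cristatus.

So make both intermediates. Confirm each cassette by sequencing, insert it at your target, and titre several clones with and without 1% xylose. Keep one with normal uninduced growth and a drop of at least a thousandfold. Extra PCR is no substitute, since an inert cassette means roughly 2,500 colonies at one replacement per thousand. If neither selects, try another variant and a second locus.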